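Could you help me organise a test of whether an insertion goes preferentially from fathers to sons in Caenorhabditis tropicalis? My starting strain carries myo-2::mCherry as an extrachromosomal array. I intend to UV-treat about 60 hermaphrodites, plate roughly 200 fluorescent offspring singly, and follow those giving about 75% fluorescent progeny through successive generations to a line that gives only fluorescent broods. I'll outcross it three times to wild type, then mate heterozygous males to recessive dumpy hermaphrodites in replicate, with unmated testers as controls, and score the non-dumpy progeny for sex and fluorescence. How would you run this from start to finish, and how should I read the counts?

I first wonder whether a well-transmitted array could pass as an insertion. It would have to escape loss in every brood, then mimic Mendelian segregation through three outcrosses. That is unlikely, and recovering roughly one quarter dark F2 animals and one quarter true-breeding ones would effectively settle it.

Next I follow the chromosome through the father. He is XO, so sperm carrying his X make daughters and the rest make sons. An X insertion would therefore light up all daughters and no sons, which is easily recognised. An autosomal insertion can enter either sperm type.

Could the wrong worms be counted? Selfed offspring are dumpy, so they drop out, but lingering fathers would resemble fluorescent sons. Removing them prevents that, and pharyngeal mCherry remains visible when sex becomes clear.

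I'd go ahead at about 25°C, using one strain background to avoid this species' incompatibility elements. Irradiate L4s or young adults, allow recovery, single the 200 fluorescent offspring, and follow the roughly 75% broods to true-breeding lines, screening more if none appears. Outcross three times and recover homozygotes. Cross these to wild-type males, then put about five fluorescent sons with two or three L4 dumpy testers on each of roughly ten plates. Remove the males after a day and transfer mothers daily. Unmated testers should produce only dumpy offspring. Score whole broods around L4, before males wander off, aiming for 1,000 non-dumpy animals.

I'd tabulate sex against fluorescence, expecting about half male and half fluorescent overall, then use Fisher's exact test and check consistency across plates. Four equal classes mean independent assortment. Excess fluorescent sons with a matching excess of dark daughters, say 60% versus 40% fluorescent, means preferential transmission to sons. I expect that direction for a large autosomal insertion, because the longer homologue tends to segregate away from the X in Caenorhabditis males.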